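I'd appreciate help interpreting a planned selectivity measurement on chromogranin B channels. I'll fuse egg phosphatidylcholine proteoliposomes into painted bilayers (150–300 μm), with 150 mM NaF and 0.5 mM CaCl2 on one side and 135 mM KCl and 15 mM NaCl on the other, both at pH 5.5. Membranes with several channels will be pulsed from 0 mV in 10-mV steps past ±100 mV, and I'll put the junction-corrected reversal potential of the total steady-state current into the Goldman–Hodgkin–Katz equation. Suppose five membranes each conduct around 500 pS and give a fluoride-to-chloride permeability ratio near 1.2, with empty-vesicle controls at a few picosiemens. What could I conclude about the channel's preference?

With about 150 mM fluoride facing 150 mM chloride, a ratio of 1.2 corresponds to a reversal potential only about 5 mV from zero. Because you are using total current, it is natural to ask whether background leak has dragged a much larger reversal potential towards zero. A few picosiemens against 500 pS is roughly 1% of the conductance, however, which would shift your value by only about 0.05 mV. The fluoride concentration is also close to nominal, since about 0.5% is HF at pH 5.5 and the calcium can precipitate at most 1 mM.

The calculation treats the current as carried by anions, which is established separately with a salt gradient. A residual offset of 1 to 2 mV would move the ratio by roughly 4 to 8%, so report it with the spread across your five membranes. For an anion-selective channel, you can conclude that fluoride and chloride are about equally permeant under these conditions, with at most a slight preference for fluoride.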